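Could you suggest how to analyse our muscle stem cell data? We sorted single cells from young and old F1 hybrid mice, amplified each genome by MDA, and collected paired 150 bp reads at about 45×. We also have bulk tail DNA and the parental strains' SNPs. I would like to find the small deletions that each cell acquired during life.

Phase candidates against nearby heterozygous SNPs, allowing one reference-looking read on the deleted haplotype and no deletion reads on the other. Mismapping and mis-clipping disguise deletion reads as reference, so requiring perfect agreement loses roughly 30% of real events.

Then control artifacts cell by cell. For c ≥ 2, let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Keep candidates reaching the lowest cutoff where ΣE/ΣT, summed upward, is below 0.1.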